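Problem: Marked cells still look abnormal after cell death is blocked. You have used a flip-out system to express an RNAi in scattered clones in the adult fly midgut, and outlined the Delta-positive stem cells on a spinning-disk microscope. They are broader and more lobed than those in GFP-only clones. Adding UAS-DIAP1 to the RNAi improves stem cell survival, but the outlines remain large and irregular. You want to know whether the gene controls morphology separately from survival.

Possible cause: DIAP1 can enlarge intestinal stem cells by itself, and bigger cells tend to be more convoluted whatever their genotype. Against GFP-only clones, this can resemble a lingering RNAi phenotype.

Remedy:

1. Induce DIAP1-only clones alongside the other three genotypes, matching fly age and time since induction.
2. Inspect area distributions. If DIAP1 enlarges cells, only growth beyond that level supports an apoptosis-independent size effect. Equal enlargement leaves the question open.
3. Plot form factor, 4π × area/perimeter², against area. Check aspect ratio too, because elongation also lowers form factor.
4. If shape tracks area, select a window where all genotypes have similar sizes. Subtracting the DIAP1-only mean is unreliable because slopes can differ.
5. Within that window, test RNAi plus DIAP1 against DIAP1 alone for persistence, and against RNAi alone for rescue, using Mann–Whitney tests on gut medians.
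6. Try other windows, and report cell counts and unadjusted results.

If both RNAi groups remain equally deformed, and more so than DIAP1-only cells, apoptosis is probably not the main cause. Other death pathways remain possible.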